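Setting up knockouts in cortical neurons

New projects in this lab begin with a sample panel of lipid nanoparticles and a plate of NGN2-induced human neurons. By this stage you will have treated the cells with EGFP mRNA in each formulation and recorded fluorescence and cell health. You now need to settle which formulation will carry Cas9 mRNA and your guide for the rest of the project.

1. Keep the dimmer formulations. Performance depends on cargo, and even a roughly fourfold EGFP lead can become an editing deficit in the same cells.
2. Load every candidate with Cas9 mRNA and one shared guide, because EGFP cannot show whether those two function together.
3. Dose at least three wells each equally, and sequence at about two weeks, since neuronal indels accumulate slowly.
4. Eliminate candidates on editing and viability. Evidence for reversals is too limited to predict them, and dimness is no sign of a good editor either.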